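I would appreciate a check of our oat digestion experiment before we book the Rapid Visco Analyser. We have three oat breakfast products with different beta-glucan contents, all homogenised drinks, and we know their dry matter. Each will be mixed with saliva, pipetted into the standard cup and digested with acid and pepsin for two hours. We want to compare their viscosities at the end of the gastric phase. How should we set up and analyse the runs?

Your standard cup and paddle will do. The time to change them is when chewed solid food enters as a cohesive lump in thin liquid. The paddle can then drag the lump around the smooth cup, and three thin wall baffles are needed to give it something to break against. Your products are homogenised drinks that go in by pipette, so no such lump exists. Baffles would alter the calibrated geometry for no clear gain.

I would proceed as follows.

1. Carry out the normal instrument check and warm the drinks and fluids to 37 °C. Shake each product in the same way before sampling.
2. Decide on the basis of comparison. For products as consumed, use equal amounts. For equal solids, use your dry matter values to dilute them all to match the most dilute drink.
3. Add the same proportion of saliva from one source and keep the contact time constant, because salivary amylase thins any starch present.
4. Combine about 12.5 ml of that mixture with an equal volume of gastric fluid, including pepsin and the acid required for pH 3. Find the acid requirement beforehand on a spare portion of each product.
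5. Run a pilot at 120 rpm to confirm that the signal is clearly above that of gastric fluid alone. Very thin digests may need a more sensitive rheometer.
6. Stir for 120 minutes at 37 °C and constant speed, recording each second from the beginning. Prepare three independent digests per product and randomise their order.
7. Average the same short window at the end of every trace, and report each product's mean apparent viscosity with its spread.

Expect fairly smooth curves, since there are no large fragments to catch, and read them directly as the thickening or thinning of the digest. State the speed and solids content alongside the values, and avoid predicting glucose release from viscosity alone.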